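A score may respond both to the property under study and to some incidental feature. Groups well supplied with that feature then seem well supplied with the property.

In perception experiments, a symbol is flashed and immediately covered by a pattern, which hides some symbols better than others. A sorting rule that puts all the hidden ones together probably gains accuracy from informed guessing, and looks like superior mental processing.

In lung cultures, particles must pass through surface liquid before crossing the cells. Lines differ greatly in the depth of that liquid. A shallow layer possibly delivers particles sooner, so that the cells beneath are credited with faster transport.

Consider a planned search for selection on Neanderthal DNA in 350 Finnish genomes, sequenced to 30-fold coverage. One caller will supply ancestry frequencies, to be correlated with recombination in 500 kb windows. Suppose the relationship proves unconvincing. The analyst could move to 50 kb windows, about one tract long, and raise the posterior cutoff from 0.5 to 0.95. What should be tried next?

The windows, like the symbols and the cultures, do not offer equal chances of registering a signal. Where crossovers are rare, tracts span more bases and stand out better. Such windows probably look too rich in ancestry relative to the rest, tilting the correlation downward. The proposed refinement could yield a significant negative value, misread as selection favouring introgression.

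An experimenter can adjust a symbol's contrast, but nobody can lengthen a tract, so the remedy lies in choosing the scale. Neanderthal maps from different callers correspond weakly at tens to hundreds of kilobases, and closely only beyond several megabases. Their fine-scale sign can depend on the caller and cutoff. Obtain several maps, retaining mean posteriors and both cutoffs. Interpolate onto an even grid and apply Haar wavelets to each chromosome, because ordinary windows mix scales. Identify the scales at which the maps concur, and interpret only recombination correlations that hold across them all.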